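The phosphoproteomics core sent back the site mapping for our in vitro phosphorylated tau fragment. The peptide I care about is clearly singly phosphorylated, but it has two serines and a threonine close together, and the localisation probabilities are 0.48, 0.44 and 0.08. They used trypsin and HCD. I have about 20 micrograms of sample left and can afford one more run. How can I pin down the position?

Use the last run for targeted EThcD, which preserves the phosphate and usually gives better coverage between neighbouring residues.

1. First have the core inspect the existing spectra and chromatograms. The near tie could mean missing diagnostic ions or a real mixture of both phosphoserines, which is common with tau.

2. Keep trypsin if the peptide gives a 3+ precursor. Otherwise, check the sequence for a protease that separates the serines or raises the charge, such as Lys-C.

3. Digest about 5 µg and request a shallow gradient to separate isomers, with repeated EThcD and HCD scans. Require fragments between the serines and ideally a probability above 0.95.

If ETD is unavailable, use targeted HCD with stepped energies. Save the remainder for site-specific phospho-tau antibodies, with individual serine-to-alanine mutants as your fallback.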